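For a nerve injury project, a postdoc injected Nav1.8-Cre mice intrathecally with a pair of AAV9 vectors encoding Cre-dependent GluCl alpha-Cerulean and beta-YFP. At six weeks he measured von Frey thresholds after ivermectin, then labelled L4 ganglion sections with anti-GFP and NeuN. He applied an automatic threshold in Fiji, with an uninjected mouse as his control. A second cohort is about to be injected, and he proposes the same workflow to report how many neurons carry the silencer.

The weak point is the reliance on tag protein. Even six weeks after intrathecal delivery, these fusions may be too sparse for anti-GFP to distinguish positive neurons, possibly because membrane channels accumulate less than free GFP. Fiji will still return a threshold, but small changes to it could move the count considerably, and the likely error is an underestimate. He should measure the tag's transcript by RNAscope instead.

Two things need arranging now. He should add Cre-negative mice to the cohort and give them both vectors, as his uninjected control says nothing about Cre-independent leak. He should also order the kit, the control probes and an eGFP probe, asking the supplier to verify that it covers his versions of Cerulean and YFP.

At collection, he should fix and cryosection the ganglia with RNase-free technique. After hydrogen peroxide and protease pretreatment, the slides hybridise for two hours at 40°C. Companion slides take the positive-control probe to verify RNA quality and the negative-control probe to define background. All are then amplified, developed with Fast Red or fluorescent tyramide, and costained for neurons.

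Without altering the microscope settings between slides, he should trace neurons and record their probe intensities. The automatic threshold is replaced by the mean of the negative-probe neurons plus two standard deviations. Each mouse's result is the number above that value divided by the number traced, which should be around 300 or more. The injected Cre-negative mice, scored identically, give the leak. Positives in the Cre mice should be mainly small to medium cells, and hybridised cord sections will reveal any spread.

"Carry the silencer" claims too much, since this assay shows mRNA for one subunit or both without establishing function. Finally, support for avoiding antibodies is observational, with no measured undercount. Staining alternate sections would tell him whether his own antibody separates cells cleanly and matches the RNA count.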